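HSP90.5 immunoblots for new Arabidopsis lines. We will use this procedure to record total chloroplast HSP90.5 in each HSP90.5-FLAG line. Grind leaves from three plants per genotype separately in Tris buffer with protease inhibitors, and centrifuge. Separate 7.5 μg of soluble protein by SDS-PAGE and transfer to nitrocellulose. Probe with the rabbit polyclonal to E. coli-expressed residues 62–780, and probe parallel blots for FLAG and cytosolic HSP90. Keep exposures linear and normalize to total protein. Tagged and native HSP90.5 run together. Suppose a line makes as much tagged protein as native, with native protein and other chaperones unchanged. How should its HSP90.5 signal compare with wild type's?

I start with whether the antibody counts both forms equally. It was raised against essentially the whole mature protein, so it should recognize many epitopes, and a FLAG tag of about 1 kDa could disturb very few of them on a denatured chain. Because the two forms run together, their signals add.

Could anything saturate? If HSP90.5 is roughly 0.1% of soluble leaf protein, I am loading about 8 ng, or 16 ng in the transgenic line. Nitrocellulose binds roughly 100 μg per square centimetre, which allows a few micrograms in one band. Rubisco's large subunit might approach that, but it runs near 55 kDa, well below my band at 80 to 90 kDa. Antibody should be in excess at ordinary dilutions, and the exposures are linear.

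I also wonder about cross-reaction with cytosolic HSP90, which is similar in size and would add a constant background. If it matched the native signal, the ratio would fall to 1.5. However, the two proteins share only about half their sequence or less, so I expect the serum to favour its own antigen strongly. A background of 10% would still give about 1.9.

I therefore expect a single band with about twice the wild-type signal after normalization, with FLAG detected only in the transgenic line and cytosolic HSP90 unchanged.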